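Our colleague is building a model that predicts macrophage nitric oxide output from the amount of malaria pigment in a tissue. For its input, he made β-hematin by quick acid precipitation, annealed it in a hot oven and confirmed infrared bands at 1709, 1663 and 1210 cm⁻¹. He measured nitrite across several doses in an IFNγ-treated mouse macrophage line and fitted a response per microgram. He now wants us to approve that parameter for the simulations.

The parameter is not ready, because activity per microgram depends on crystal size. Fast precipitation and hotter annealing favor aggregates of roughly 0.1 µm crystallites, while parasites make crystals of about 0.5–1 µm. Both sizes give his infrared bands. At 50 µg/ml, the small form raises IFNγ-induced nitric oxide about threefold and parasite-sized synthetic crystals about twofold, so the increment he fitted could be doubled. Surface area is the likely cause, but rescaling by it would greatly overcorrect. He should replace the measurement as follows.

1. Gently stir 500 mg hemin in 100 ml degassed 0.1 M NaOH for 30 minutes.
2. With continued stirring, drip in propionic acid over 20 minutes until the pH is about 4.
3. Turn off the stirrer and keep the mixture at 70°C for 18 hours.
4. Give it three washes of three hours in 0.1 M sodium bicarbonate, alternating with water. Follow with three alternations of methanol and water, and vacuum-dry over phosphorus pentoxide.
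5. Require uniform 0.8–1.0 µm crystals by scanning electron microscopy. In Cu Kα powder diffraction, require (031) and (131) widths near 0.3° at half maximum, allowing for the instrument. Widths near 0.8° signal nanocrystals. Oversized crystals also give sharp peaks, so both checks are needed. Remake any failure.
6. Assay both batches at 5, 25 and 50 µg/ml, with and without 100 U/ml IFNγ. At 24 hours, divide nitrite with crystals plus IFNγ by nitrite with IFNγ alone. Crystals by themselves should cause no rise.
7. Compare the accepted batch with natural pigment at equal heme doses.

The last step decides what belongs in the model. Natural pigment has bound lipids and can exceed acid-precipitated hemozoin in activity, so simply lowering his parameter could move it the wrong way. That evidence apparently comes from one group, without crystal sizing. The size effect is also uncertain beyond one mouse line. It is mixed in mouse liver and may differ in human cells, so tissue predictions need their own validation.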